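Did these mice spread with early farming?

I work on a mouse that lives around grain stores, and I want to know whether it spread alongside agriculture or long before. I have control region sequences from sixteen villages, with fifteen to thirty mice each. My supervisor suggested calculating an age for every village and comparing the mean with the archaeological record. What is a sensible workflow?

Hold off on that mean. If the mice expanded twice, their pairwise differences may have two nonzero humps. Arlequin's spatial model tends to put τ at whichever dominates in each village, and its goodness-of-fit test can still pass. Your average could match farming purely by accident.

Plot each polymorphic village's histogram under its fitted curve and look for an ignored hump. Also plot villages together wherever no major barrier intervenes. Trust pooled humps only if they reappear within villages. With a single consistent hump and a good fit, bootstrapped τ is fine.

With two, simulate both histories in SPLATCHE, which may need modifying. For the double expansion, fill one grid, then seed an empty one with about 50 founders. Take timings from your humps, copy your sample sizes, and compare your data with 1,000 runs. Nonsignificant Tajima's D or Fu's Fs does not exclude this history.

Divide each supported mode by twice the whole fragment's yearly mutation rate, trying several plausible rates. Evidence for double-expansion dating is thin, and transported mice could mix old lineages, so map haplotype clusters and check nuclear markers before crediting farmers.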